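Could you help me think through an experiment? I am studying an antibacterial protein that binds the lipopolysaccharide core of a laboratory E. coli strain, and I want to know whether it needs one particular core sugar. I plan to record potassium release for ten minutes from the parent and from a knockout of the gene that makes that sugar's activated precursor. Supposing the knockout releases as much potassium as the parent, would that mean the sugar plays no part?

No, that result alone would not show it. You would know that the protein works without the supply gene, which is different from knowing that it works without the sugar.

Colicin N on E. coli K-12 shows how the two can come apart. In short, low-dose efflux assays, the UDP-glucose supply mutant ΔgalU behaves almost like wild type, yet the transferase mutants ΔwaaG and ΔwaaF give no response. The supply mutant might keep enough glucose-bearing core, or ΔwaaG might lose other things along with glucose. Your protein may behave differently, so test it this way.

First, obtain a deletion of the transferase that attaches your sugar. For a negative control, start with a transferase deletion that removes the binding site, since not every core mutation does. With colicin N, ΔwaaF is the preferred choice, while ΔwaaQ still responds partly.

Second, prepare the parent, supply mutant and matching transferase mutant together. Record each with and without protein, at your intended dose, for the full ten minutes. Do not substitute a growth test. With colicin N, ΔgalU and ΔwaaG are both partly sensitive by growth despite their opposite efflux responses.

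Third, check that the parent responds, and compare each mutant with its own untreated cells. If both mutants match, either can be your negative control. If both respond, neither can, and you need another candidate. If only the supply mutant responds, drop it as a control.

Fourth, in that last case, run lipopolysaccharide from all three strains on a gel before saying anything about the sugar being dispensable. Supply-mutant bands that match the parent's full core would support a leaky block. A lane without them would leave that possibility open.

Repeat the comparison if you raise the dose or lengthen the recording. For now, add the transferase mutant, and adopt it as your control only when its treated and untreated traces agree.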